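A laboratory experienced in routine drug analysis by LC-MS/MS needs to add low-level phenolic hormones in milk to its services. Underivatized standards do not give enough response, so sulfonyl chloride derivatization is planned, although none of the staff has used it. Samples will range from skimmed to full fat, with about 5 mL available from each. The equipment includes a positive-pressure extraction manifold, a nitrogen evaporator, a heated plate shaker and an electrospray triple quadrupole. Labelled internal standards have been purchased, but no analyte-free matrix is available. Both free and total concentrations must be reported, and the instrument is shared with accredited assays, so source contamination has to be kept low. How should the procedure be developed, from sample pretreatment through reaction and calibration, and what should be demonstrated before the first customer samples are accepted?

Start with dansyl chloride, removing fat beforehand and salts afterwards.

1. Add labelled standards to two 2 mL portions. For totals, incubate one with glucuronidase/sulfatase (pH 5, 37 °C, overnight).
2. Precipitate with 6 mL acetonitrile, defat with hexane, concentrate, dilute with water and clean on polymeric SPE.
3. Dry, add 50 µL each of dansyl chloride (1 mg/mL, acetone) and bicarbonate (0.1 M, pH 10.5), and heat sealed at 60 °C for 10 minutes.
4. Extract into hexane, dry, reconstitute and divert the early eluent.
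5. Use derivatized solvent calibrators, verified by standard addition.

Before accepting samples, demonstrate selectivity, recovery, matrix effects, precision and quantification limits across fat levels, plus complete glucuronide and sulfate hydrolysis, derivative stability, clean enzyme blanks and unaffected accredited assays.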